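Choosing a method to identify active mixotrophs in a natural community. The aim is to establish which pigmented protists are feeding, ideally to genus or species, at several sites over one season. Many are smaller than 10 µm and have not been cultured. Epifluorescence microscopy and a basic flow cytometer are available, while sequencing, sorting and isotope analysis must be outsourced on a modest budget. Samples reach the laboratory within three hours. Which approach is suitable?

I would use fluorescent prey uptake to establish feeding, then sequence sorted feeders from a few samples to name them. Microscopy alone rarely identifies cells this small to genus.

At each site, add fluorescently labelled bacteria at 10 to 20% of natural bacterial abundance to triplicate bottles. Incubate at ambient temperature and light, sampling at zero, 20 and 40 minutes, with a killed control. Fix with alkaline Lugol's followed by formaldehyde and thiosulphate to limit egestion, stain with DAPI, and count cells containing both plastids and prey on 0.8 µm black filters. Freeze a parallel filter for 18S metabarcoding.

On the two or three most active dates, have a facility sort a few hundred pigmented, prey-positive cells, alongside prey-negative cells and a blank, for 18S sequencing against PR2. Sort live if possible, since fixation hampers PCR. Expect genera more often than species. Attached prey and herbivores containing algae cause false positives, so confirm leading candidates by CARD-FISH with ingested prey, which is also the fallback if sorting is impractical.

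LysoTracker is a cheap cytometer screen, but also stains acidic compartments unrelated to feeding. RNA stable isotope probing with live labelled prey is better if grazers reject dead bacteria, though costlier. Pilot one site first, and treat absent uptake as inconclusive.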